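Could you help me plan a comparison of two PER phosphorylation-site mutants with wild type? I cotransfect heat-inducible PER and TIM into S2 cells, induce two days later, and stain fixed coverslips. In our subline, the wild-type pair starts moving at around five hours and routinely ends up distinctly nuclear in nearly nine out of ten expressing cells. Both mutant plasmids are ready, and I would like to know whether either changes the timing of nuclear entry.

These time courses arise as importin α1 binds newly made TIM, which carries PER into the nucleus. In sublines with too little importin, entry is slow and stalls with about half the cells still cytoplasmic, which could hide a mutant's effect. Your wild type becomes distinctly nuclear in nearly nine out of ten cells, so import is already efficient. A five-hour lag can occur in such cells. Go ahead with your two-plasmid design.

1. Transfect TIM with wild-type PER or each mutant, using the same subline and equal DNA amounts.
2. Two days later, heat-shock all wells at 37°C for 30 minutes.
3. Fix at zero, two, four, six and eight hours, adding five hours to cover your usual onset.
4. Blind-score at least 100 cells per condition at each time as nuclear, uniform or cytoplasmic.
5. Compare onset and plateau with wild type across independent transfections.

Report a reproducible shift as an effect of the mutation on entry in S2 cells. Any claim about the clock itself needs confirmation in pacemaker neurons.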